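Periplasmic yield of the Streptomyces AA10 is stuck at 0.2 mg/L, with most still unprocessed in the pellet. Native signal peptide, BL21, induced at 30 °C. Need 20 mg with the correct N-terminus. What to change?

Replace the signal peptide first. Streptomyces leaders often work poorly in E. coli, and unprocessed protein in the pellet points to failed export. Try the Serratia marcescens CBP21 leader, which has worked well for several AA10s, alongside PelB and OmpA. Fuse each directly to His1, with no cloning scar and any tag at the C-terminus.

- Slow expression so that export keeps up. Induce at an OD600 of about 0.6 with 0.05 to 0.1 mM IPTG, assuming a lac-controlled vector, and grow overnight at 18 to 20 °C.
- Screen in 50 mL cultures, running the medium, osmotic shock fraction and pellet on a gel. Mature protein often leaks into the medium.
- If precursor still accumulates, tune expression down with Lemo21(DE3) for a T7 vector, or move to a XylS/Pm vector.

A few mg/L is a realistic target, so expect to grow 5 to 10 L. Purify from the periplasmic extract to avoid precursor, incubate with a threefold excess of CuSO4 for 30 minutes, and desalt. Confirm cleavage by intact mass, since one extra residue ruins the copper site.

If the best construct stays below 1 mg/L, express a His-SUMO fusion in SHuffle cells, which allow the disulfides to form, and cleave with Ulp1 to expose His1. Secretion from Streptomyces lividans is the next option, and should suit your native leader.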